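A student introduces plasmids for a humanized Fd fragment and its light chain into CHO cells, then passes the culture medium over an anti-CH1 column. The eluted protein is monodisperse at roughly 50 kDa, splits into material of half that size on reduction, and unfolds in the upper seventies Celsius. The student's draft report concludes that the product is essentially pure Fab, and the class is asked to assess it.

The chains were expressed separately, yet none of these observations specifically detects light chain.

**Question 1. What else could explain the data?**

A disulfide-linked Fd homodimer could explain them all. Some heavy chains self-associate and escape retention by BiP, even in co-transfected cells. Their dimers contain CH1 and match Fab in size and stability. The report can only claim Fab, Fd homodimer or a mixture.

**Question 2. Which experiment distinguishes these possibilities?**

Non-reduced intact LC-MS does. Sum the chain masses for Fd–light, Fd–Fd and light–light, deduct 2 Da per disulfide, account for modifications and seek each species. An Fd-only transfection would reveal susceptibility, but not this batch's composition.

**Question 3. Suppose only Fab and Fd dimer are found, and the calibrated molar Fd:light ratio, R, is 3. What follows?**

The dimer fraction is (R−1)/(R+1) = 0.5, so the student has overstated the Fab content twofold. The student should try a fivefold excess of light-chain plasmid, then measure intact mass and antigen binding on the new product.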